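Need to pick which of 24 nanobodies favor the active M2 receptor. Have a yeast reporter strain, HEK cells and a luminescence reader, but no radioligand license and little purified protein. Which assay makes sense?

I'd use NanoBiT recruitment in HEK cells, which reports agonist-dependent binding without purified protein.

- Fuse SmBiT to the M2 C terminus and LgBiT to each nanobody. Start with 25 ng of each plasmid per well in white 96-well plates.
- After 24 hours, add live-cell substrate, record a baseline, then read for 20 minutes with vehicle, 100 µM carbachol or 10 µM atropine, in triplicate.
- Include Nb9-8, a known active-state M2 binder, and an irrelevant nanobody. Use the controls to optimize tag orientation first.
- Rank by carbachol-to-atropine ratio, since raw brightness depends on expression, then run dose curves on the best.

NanoBRET is less sensitive to cell number if your reader has suitable filters. Yeast is a cheap functional follow-up, but reduced signaling could mean either G protein competition or inactive-state stabilization. An active-state binder can also raise the agonist response in yeast, probably by helping more receptor reach the surface, so check which way Nb9-8 moves your reporter and don't drop a candidate for failing to inhibit.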